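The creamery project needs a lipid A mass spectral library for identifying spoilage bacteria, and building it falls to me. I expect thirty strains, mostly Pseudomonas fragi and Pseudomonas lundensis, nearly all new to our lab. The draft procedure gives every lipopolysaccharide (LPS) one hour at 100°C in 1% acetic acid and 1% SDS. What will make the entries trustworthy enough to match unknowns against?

Trustworthy entries need cleaved LPS. Within one Burkholderia species this recipe works on some strains and fails on another, and if core structure is the reason, dairy strains could differ too.

I'll check each strain on a silver-stained gel, treated beside untreated. Persisting LPS gets 2%, then if needed 4%, acid and SDS at 100°C, sampled hourly for four hours. Escalated entries need a matching spectrum from another preparation hydrolyzed in 1 M acetic acid, plus an easily cleaved strain treated mildly and strongly to expose damage. I'll build each entry using the weakest treatment that clears its lane.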